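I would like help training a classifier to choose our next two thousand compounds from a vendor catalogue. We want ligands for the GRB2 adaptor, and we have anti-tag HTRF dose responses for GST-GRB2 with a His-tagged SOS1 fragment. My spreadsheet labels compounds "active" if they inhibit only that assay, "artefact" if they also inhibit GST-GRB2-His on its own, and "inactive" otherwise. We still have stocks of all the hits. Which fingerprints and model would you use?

Fix the labels before choosing a model. GST-GRB2-His can respond to compounds that bind GRB2, so your "artefact" class may contain real ligands. A classifier trained on it could steer the whole purchase away from them.

1. Relabel those compounds "unresolved" and withhold them from training for now.

2. Set GST-GRB2-His to a concentration that reproduces the primary signal. Retest your hit stocks in dose response against it and against an equal concentration of His-GST, keeping antibodies and buffer unchanged.

3. Assign "artefact" where His-GST is inhibited at doses similar to the primary assay. Label compounds that spare His-GST but inhibit dual-tagged GRB2 "candidate binder". Hits flat in both become "site unknown".

4. Measure both surviving groups against GRB2 without GST by surface plasmon resonance, and check native complex disruption by co-immunoprecipitation normalised to bait. Do not treat candidates as positives automatically. The pattern's reliability has not been established, and compounds that aggregate or denature GRB2 could share it.

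Then train on the confirmed labels. Morgan fingerprints with a random forest, validated on held-out scaffolds, make a reasonable start. If few binders are confirmed, buy their close analogues instead.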